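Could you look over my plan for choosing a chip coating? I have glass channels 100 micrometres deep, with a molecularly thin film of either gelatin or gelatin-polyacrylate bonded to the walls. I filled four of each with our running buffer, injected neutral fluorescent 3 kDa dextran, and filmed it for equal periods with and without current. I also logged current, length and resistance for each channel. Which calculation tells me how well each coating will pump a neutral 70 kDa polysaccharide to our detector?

Most people would calculate mobility from the dextran movies and apply the coating ratio to the polysaccharide. That is the right approach here.

It becomes risky when molecules must travel through a gel. Even at 2% polymer, crosslinked gelatin can slow large tracers while a polyacrylate blend favours them, shifting the ratio severalfold. Evidence for that is mixed, so check several sizes if you ever fill the channels with gel. Your polymers only line the walls. Both molecules travel through open buffer, in a space thousands of times their diameter, with no mesh to sort them.

1. Find each channel's field from its current, resistance and length, using E = IR/L.
2. Measure the dextran's speed with the current on and off.
3. Calculate the mobility, μ = (v_on − v_off)/E.
4. Average the four channels for each coating, and report the ratio with its uncertainty.

Choose the coating with the higher mobility toward the detector. You do not need any additional tracers.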